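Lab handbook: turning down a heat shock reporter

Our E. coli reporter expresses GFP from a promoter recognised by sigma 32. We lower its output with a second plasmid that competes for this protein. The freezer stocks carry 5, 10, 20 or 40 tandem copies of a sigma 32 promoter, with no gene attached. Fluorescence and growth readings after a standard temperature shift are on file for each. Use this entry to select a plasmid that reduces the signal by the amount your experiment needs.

Keep the promoters intact and choose by copy count. Promoter context is a concern when the captured protein is a repressor such as TetR, which is sequestered better by bare operators than by the same number inside promoters. The protein here is a sigma factor. As part of RNA polymerase, it binds the promoter itself, so removing the promoter elements would remove its binding site.

1. Digest each plasmid to confirm the insert length, and maintain it in a recA-deficient host. Tandem repeats can be lost by recombination, which would make the labelled count wrong.
2. Calculate sites per cell as promoters per plasmid × plasmid copy number. Twenty promoters at ten copies give 200 sites. Every stock uses the same repeat, so all belong on one axis.
3. Use cells with the reporter and empty backbone as the zero. Carrying a second plasmid can change expression and growth even without an insert. If the filed readings lack this control, repeat the run with it.
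4. Shift all cultures at the same density and read them after the same interval. Sigma 32 abundance changes quickly after heating, and the effect of an array depends on how much regulator is present.
5. Subtract blanks, divide fluorescence by cell density, and express the result as a fraction of the backbone control. Inspect growth too, because poor health can lower the signal.
6. Plot that fraction against sites per cell and take the shortest array that meets your target. Additional repeats offer more opportunity for recombination. Read the number from this plot, since counts that suit TetR need not suit another protein.
7. Examine the chosen strain by flow cytometry, because an acceptable mean can conceal wide variation between cells.
8. Repeat the digest after passaging for as long as your experiment will last, to confirm that the selected count persists.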